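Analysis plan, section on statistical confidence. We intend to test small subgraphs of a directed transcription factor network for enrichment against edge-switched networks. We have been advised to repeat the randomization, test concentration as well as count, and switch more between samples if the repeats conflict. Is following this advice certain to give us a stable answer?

No. Repeats can expose instability, but extra switching is an unproven cure. In such networks, separate runs can give one subgraph z-score p-values many orders of magnitude apart. Concentration, its share of all connected subgraphs of that size, can also give a different verdict from count.

We will generate four differently seeded sets of 10,000 networks, preserving every node's incoming, outgoing and bidirectional degrees, and report labeled ranges for both statistics. Where sets conflict, we will increase switching and compare again. Any subgraph still in dispute will be reported as unresolved.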